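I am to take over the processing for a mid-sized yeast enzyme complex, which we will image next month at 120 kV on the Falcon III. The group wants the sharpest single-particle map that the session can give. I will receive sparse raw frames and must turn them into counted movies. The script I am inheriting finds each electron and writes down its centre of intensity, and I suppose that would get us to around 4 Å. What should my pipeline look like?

At 120 kV, roughly a quarter of the events on this 300 kV detector cover five or more pixels, and their centroids preserve high-resolution information poorly. Probably weak backscattered charge pulls the centroid off the entry point. The brightest pixel does better for these events, and an even spread does better still, so the inherited script needs changing.

First, I must keep the raw frames. A position-only format such as EER would discard the footprints.

Second, I will gain-correct and threshold each frame, then collect connected pixels into events and note each event's size, N.

Third, anything under five pixels goes at its sub-pixel centroid. That is partly to save storage, since intensity-weighted spreading would be better for three- and four-pixel events.

Fourth comes the essential change. For N of five or more, I add 1/N to every pixel in the footprint. A ten-pixel event puts a tenth in each and still totals one electron. I must not substitute a single point at the geometric centre, which is the worst choice.

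Fifth, I will run everything from motion correction onward on these movies, without borrowing alignments from a centroid-based preview. Fixed alignments would limit me to about 0.1 Å, whereas full processing can gain about half an ångström for a complex like ours. Motion correction, alignment, particle selection and defocus fitting all change, so I could not say which supplied the extra.

If I could store only points, I would use brightest pixels for large events and flag them. Before adding their image to the small-event image, I would multiply its Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and the signal-to-noise ratio is SNR = 2FSC/(1 − FSC), from half-map Fourier shell correlation at equal event counts. That recovers less, though, and I will have the frames. I will spread the large events.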